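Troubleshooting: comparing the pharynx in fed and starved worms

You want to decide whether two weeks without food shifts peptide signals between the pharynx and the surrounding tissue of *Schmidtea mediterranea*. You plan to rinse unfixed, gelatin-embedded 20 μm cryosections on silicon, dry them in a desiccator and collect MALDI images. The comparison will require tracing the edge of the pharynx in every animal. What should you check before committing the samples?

Check the drying step first. A desiccator cracks rinsed, unfixed planarian sections, and a crack through the pharynx could make its edge hard to trace. Switching to nitrogen will not help, because that cracks them too.

Use supercritical CO₂ for both feeding groups. After 10 s in ice-cold 150 mM ammonium acetate, move the sections directly to 100% isopropanol for 30 s. Load them into the dryer beneath 10 ml of 100% isopropanol. Introduce bone-dry liquid CO₂ for 90 s slowly and 30 s at the regular rate. Follow with a 4 min purge and a 4 min hold above 1200 psi and 31 °C. Release slowly to 550 psi, finish venting and add matrix.

Is this certain to keep the pharynx whole? No. It minimizes cracking, but that is a qualitative observation, with no known success rate. Photograph spare sections before and after a practice run. If the pharynx holds together and gives clear peptide images, process both groups this way, and trace only unbroken boundaries.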